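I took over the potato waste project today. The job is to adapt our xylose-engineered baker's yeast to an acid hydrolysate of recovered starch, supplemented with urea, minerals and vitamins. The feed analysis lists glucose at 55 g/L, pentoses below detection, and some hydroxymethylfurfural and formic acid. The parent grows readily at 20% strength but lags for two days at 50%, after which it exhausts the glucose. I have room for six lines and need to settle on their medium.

My first question is whether passaging in the plant's recipe would leave any important sugar outside the selection. That can happen in wood liquors, where poorly fed yeast may stop after the hexoses and never reach xylose. The winners then tolerate the liquor but leave sugar behind, and it makes sense to evolve most lines with yeast extract.

This feed has no detectable pentoses, though. The strain carries a xylose pathway, but the process has no xylose phase to miss, and the parent already finishes the glucose on cheap supplements. What I need is tolerance and a shorter lag, which ordinary serial transfer rewards.

I will therefore run all six lines with urea, minerals and vitamins, beginning at 20% hydrolysate. I will restart at OD600 0.1 or lower so that cell numbers cannot stand in for adaptation, and transfer as growth flattens. Once lag and final density stop improving, I will raise the strength. At the end, I will compare isolates from each line in concentrated production medium for glucose use, biomass and lag.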